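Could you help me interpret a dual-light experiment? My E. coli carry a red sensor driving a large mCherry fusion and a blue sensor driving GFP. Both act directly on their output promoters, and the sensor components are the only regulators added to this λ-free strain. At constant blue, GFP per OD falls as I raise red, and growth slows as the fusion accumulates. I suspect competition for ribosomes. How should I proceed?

Burden is the sensible reading. A hidden repressor becomes a concern when a circuit contains a λ cI inverter, because cI peaks while that circuit's output is off and can depress its neighbor. Your sensors drive their promoters directly, and the cells have no source of cI, so that does not apply.

Plot background-corrected GFP per OD and growth rate against fusion level at fixed blue. Then weaken the fusion's ribosome binding site and repeat. If GFP and growth recover, burden is supported. Choose the lowest fusion expression that meets your needs.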